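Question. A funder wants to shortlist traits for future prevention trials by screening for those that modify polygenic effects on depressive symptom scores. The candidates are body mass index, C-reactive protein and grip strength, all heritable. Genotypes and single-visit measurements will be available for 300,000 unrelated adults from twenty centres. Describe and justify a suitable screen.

Model answer. Each candidate could be downstream of the outcome as well as upstream. A test built on a downstream measurement can recycle the outcome as its own predictor.

If depression modifies a genetic effect g on body mass, measured mass contains g × symptoms. An interaction score captures g, so its product with mass contains approximately g² × symptoms. The resulting upward bias survives robust standard errors, and could send the funder after the wrong target.

The screen should instead multiply each interaction score by the candidate's additive polygenic score. Train the scores in 80% of participants and test in 20%, retaining the measured candidate, the interaction score and the additive symptom score as main effects. Set aside as untestable any candidate that is poorly predicted genetically. Repeat the scans with each pair reversed, and correct for six tests. Shortlist candidates that are significant in the intended direction, noting any two-way signals, and describe the evidence as directional rather than causal.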